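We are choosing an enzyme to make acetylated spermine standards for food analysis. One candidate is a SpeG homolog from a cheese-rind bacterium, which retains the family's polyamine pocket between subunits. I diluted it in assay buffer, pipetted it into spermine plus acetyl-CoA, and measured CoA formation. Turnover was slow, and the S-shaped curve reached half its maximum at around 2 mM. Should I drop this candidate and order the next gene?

Rejecting it now could mean discarding a fast enzyme because of how it was diluted. Polyamine binding at that pocket appears to ready SpeG for catalysis. Without prior exposure, efficiency can look about a thousand times too low, with just the weak, sigmoidal response you describe.

Repeat the measurement with spermine present from the first dilution onward. Prepare 100 µg/mL enzyme in 4 mM spermine, followed by a 40× stock in 0.4 mM. Dilute that twentyfold into solutions at double each intended spermine concentration. Let 50 µL of each stand, trying longer waits until the rate levels off, and only then add 50 µL of 2 mM acetyl-CoA. Try 1 nM final monomer, lowering it or sampling sooner to hold conversion near 10%.

Add the 10 µM carryover to each spermine concentration S. Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where K gives half-saturation, and compare with n = 1.

Evidence across homologs is thin, so run your original order alongside, matching detergent, temperature, enzyme and acetyl-CoA. Judge the candidate once you have both curves.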